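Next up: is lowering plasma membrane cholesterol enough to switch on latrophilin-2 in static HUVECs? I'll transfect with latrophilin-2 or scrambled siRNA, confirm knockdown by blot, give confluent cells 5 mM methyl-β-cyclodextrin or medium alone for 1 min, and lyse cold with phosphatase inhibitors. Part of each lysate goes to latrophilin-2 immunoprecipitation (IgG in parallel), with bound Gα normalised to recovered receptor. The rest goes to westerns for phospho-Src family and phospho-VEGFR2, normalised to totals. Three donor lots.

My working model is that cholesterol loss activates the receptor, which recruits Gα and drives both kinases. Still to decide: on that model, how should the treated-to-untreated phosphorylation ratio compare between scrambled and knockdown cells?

Your ratios assume that handling contributes equally with and without cyclodextrin. Adding liquid briefly shears the cells, and if latrophilin-2 senses that, it could raise the scrambled baseline more than the knockdown baseline. However, your medium-only wells get the same addition, and gentle pipetting would have to nearly saturate the pathway to hide the response, which is unlikely.

Cyclodextrin could also disturb actin and cause signalling through general structural damage. Substantial disruption usually takes considerably longer than one minute at 5 mM, though. Any receptor-independent signal should also appear in both siRNA groups, leaving a residual response in the knockdown without readily explaining a difference between them.

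On your model, the treated-to-untreated ratio should be above one in scrambled cells and fall towards one in knockdown cells, for both phospho-Src family and phospho-VEGFR2. Incomplete knockdown may leave a small rise. Each group has its own untreated reference and total-protein normalisation, so modest differences in kinase abundance should cancel. In scrambled cells, you should also see more Gα per recovered receptor after treatment. That IP ratio will mean little in the knockdown, where there is hardly any receptor to recover.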